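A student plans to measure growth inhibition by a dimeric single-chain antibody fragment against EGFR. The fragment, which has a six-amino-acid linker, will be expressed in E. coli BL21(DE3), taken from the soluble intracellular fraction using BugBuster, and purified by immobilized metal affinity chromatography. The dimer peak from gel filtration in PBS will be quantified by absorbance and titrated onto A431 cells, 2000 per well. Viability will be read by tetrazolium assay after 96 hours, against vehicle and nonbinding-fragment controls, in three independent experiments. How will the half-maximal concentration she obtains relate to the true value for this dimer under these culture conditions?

I start with what the two measurements respond to. Absorbance counts all protein, active or not, so I wonder whether lysed bacteria could supply misfolded fragment, particularly with incomplete disulfides if it lacks an export signal. If half were inactive, her half-maximal concentration would double. But badly folded fragments mostly precipitate or aggregate, and she selects soluble material forming a discrete dimer, which with this short linker depends on pairing between folded variable domains. Whole-cell extraction also recovers any periplasmic protein. A largely inactive dimer peak therefore seems unlikely, though a binding check would confirm its quality.

Tetrazolium reports metabolic reduction, so residual detergent or imidazole could mimic growth inhibition. Two columns ending in PBS should leave very little, and the nonbinding fragment would expose shared toxicity. If the dimer had no activity, I would expect its curve to stay with that control.

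Could the cells deplete it? At roughly two million receptors each, 2000 cells in 100 microlitres provide under 0.1 nM receptor, which is small against a likely effective concentration of nanomolar or above, even allowing for growth.

I expect her value to approximate the true one under these conditions, within ordinary assay error, provided the titration reaches a plateau.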